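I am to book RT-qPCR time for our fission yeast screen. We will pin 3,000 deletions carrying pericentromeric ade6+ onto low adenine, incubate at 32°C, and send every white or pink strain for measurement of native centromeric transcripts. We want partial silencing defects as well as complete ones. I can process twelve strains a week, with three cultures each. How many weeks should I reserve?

My booking depends on a list drawn from small changes in an indirect signal. When many different mutations are tested, some can nudge such a signal by unrelated routes, and these may outnumber the mild hits I want.

Here the signal is pigment, which probably responds to many deletions that leave silencing alone, though that explanation is untested. I would be booking weeks for a long pink list with few recognised silencing genes in it.

A better readout happens to be available. On limited evidence, growth without adenine matches colour for strong defects, while its intermediate class is about four times richer in known silencing genes. I should expect roughly half as many candidates overall.

So I'll pin in quadruplicate on adenine-free PMG, with wild type, clr4Δ and sir2Δ, and read at about five days, once sir2Δ separates from wild type. I'll score growth as strong, intermediate, slightly above wild type or wild type, and take the first two classes whatever their colour, saving no places for pinks. I'll pencil in three or four weeks, then confirm by dividing the actual count by twelve.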